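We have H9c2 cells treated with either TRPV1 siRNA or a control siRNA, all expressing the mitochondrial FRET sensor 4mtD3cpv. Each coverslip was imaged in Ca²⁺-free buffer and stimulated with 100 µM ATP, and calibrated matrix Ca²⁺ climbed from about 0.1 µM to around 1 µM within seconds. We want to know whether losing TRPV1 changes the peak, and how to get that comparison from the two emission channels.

The emission ratio follows the fraction of sensor bound to Ca²⁺, θ = Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺ and n is the Hill coefficient. A useful signal therefore requires an appreciable change in θ.

That requirement can fail during a slow ER leak, such as the one opened by about 10 µM resiniferatoxin. Reuptake keeps C near rest, so one needs the more sensitive mito-R-GECO1, recorded early because the rise can reverse by 30 minutes.

Here the stimulus is ATP, and C rises tenfold. Taking n = 1 for illustration and Kd = 0.6 µM, occupancy of 4mtD3cpv moves from 0.1/0.7 = 0.14 to 1/1.6 = 0.63. That is a large change with room to spare. Mito-R-GECO1, with a Kd near 0.14 µM, would reach about 0.88 and compress differences between peaks.

Keep the existing recordings. Subtract background from each channel, calculate R as acceptor emission divided by donor emission, and take each cell's peak (R − R₀)/R₀, where R₀ is its baseline ratio. Compare the groups across independent transfections.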